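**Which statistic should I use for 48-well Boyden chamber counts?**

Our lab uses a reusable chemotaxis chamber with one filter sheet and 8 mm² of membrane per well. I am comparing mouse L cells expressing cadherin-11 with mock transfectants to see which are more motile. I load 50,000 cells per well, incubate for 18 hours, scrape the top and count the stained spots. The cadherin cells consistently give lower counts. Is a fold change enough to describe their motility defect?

**Best answer**

A fold change from those wells could point in the wrong direction. Assuming cells 15 µm wide, coverage is 50,000 × 0.000177 mm² ÷ 8 mm², or a full layer. Cadherin-bearing cells can bind each other there and remain on top, however well they move alone.

Load about 5,000 cells per well, the equivalent of 20,000 in a 24-well insert, and keep some wells at 50,000 on the same filter. Run both lines for trial periods of 4, 8 and 16 hours, staying under their doubling time. Inspect the top before scraping, and adopt the shortest countable run in which both lightly loaded lines stay mostly single. For low counts, score whole spots and fill more wells first.

Now calculate cadherin ÷ mock for each loading at the same time. Agreement argues against crowding as the cause. Otherwise, publish both ratios and base your individual motility claim on the lighter loading. There is no established density at which results flip, so you need this comparison in your own chamber.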